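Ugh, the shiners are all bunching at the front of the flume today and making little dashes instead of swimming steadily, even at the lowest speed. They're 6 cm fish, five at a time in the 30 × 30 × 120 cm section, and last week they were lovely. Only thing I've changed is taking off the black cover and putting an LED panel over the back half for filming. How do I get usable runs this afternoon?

They're almost certainly fleeing the light and the exposure. Put the black cover back, leave just a camera opening, and take the panel off the back half. If you need more light, dim it and bounce it off a wall or white card so the whole section is evenly lit, then open the aperture or raise the ISO.

Give them 30 to 60 minutes at gentle flow, or start with a fresh group, and begin once they spread out and hold station. If they still dash, switch the panel off for ten minutes. Calming down points to brightness or flicker, so film under last week's lighting, or use infrared if your camera can see it. Leave the unsettled runs out of the analysis.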